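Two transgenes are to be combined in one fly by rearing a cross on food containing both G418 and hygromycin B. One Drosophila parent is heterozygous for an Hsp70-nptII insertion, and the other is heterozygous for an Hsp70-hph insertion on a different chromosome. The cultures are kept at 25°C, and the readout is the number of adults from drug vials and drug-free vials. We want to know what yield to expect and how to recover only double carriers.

Induce the cultures at 37°C for 30 minutes on days 1, 3, 5 and 7 after setup. The reason follows from what each surviving adult needs.

An egg inherits both insertions with probability 1/2 × 1/2. It must then withstand both drugs. If g and h are the fractions of carriers surviving G418 and hygromycin, and the drugs act independently, clean selection gives:

Adults on drugs / adults on vehicle = g × h / 4.

Basal Hsp70 activity can keep g near one while leaving h low. Good G418 resistance therefore cannot rescue the yield. Cutting the hygromycin dose raises h but risks admitting flies that lack hph. Induction instead strengthens protection only in carriers.

Both fractions also depend on insertion site, and the hph evidence rests on a single cassette and location. Titrate each drug, then the mixture, against the cross and non-carriers, with and without heat, in four vials per condition. Always divide by vehicle counts from the same heat treatment. Accept the lowest doses giving about 25% survival, with both transgenes present in every survivor by PCR.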